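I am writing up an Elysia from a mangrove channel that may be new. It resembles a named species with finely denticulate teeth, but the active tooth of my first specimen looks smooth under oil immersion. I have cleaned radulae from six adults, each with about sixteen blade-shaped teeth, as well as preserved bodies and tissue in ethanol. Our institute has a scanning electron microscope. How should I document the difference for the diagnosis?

Most people would photograph the active tooth and a few unused neighbours, skipping the descending limb as worn. That covers only about a quarter of your radula, and one animal can carry both smooth and denticulate teeth. An old descending tooth may even show denticles when the active tooth has none. Light microscopy can also miss fine denticles, so your difference is still unconfirmed.

1. Mount each radula on its side, exposing the cutting edges of both limbs. Take an overview and number the teeth in both directions from the active one.
2. Take electron micrographs along the entire edge of every accessible, fully formed tooth, through the ascending limb, the active tooth and the whole descending limb. This step matters most, so keep going even if the first few agree.
3. Record each tooth's position, damage and state as denticulate, smooth or unscorable. Tilt the stage before accepting smoothness. Hidden, dirty or broken edges are unscorable.
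4. Report denticulate teeth out of scorable teeth for each limb of each animal. One clearly denticulate tooth shows that the slug produces denticles.
5. Where both states occur, write "smooth or finely denticulate within one radula" and figure both with their positions. Use "smooth" only if neither limb shows denticles, and give your coverage and resolution.
6. Compare all six adults before suggesting a cause. Consistently denticulate unused teeth and smooth used teeth would support wear, but feeding cannot explain a smooth, fully formed unused tooth. If the states are scattered, say so and leave the cause open. The evidence on mixed radulae is thin, and their frequency is unknown.
7. Compare tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and DNA with those of the named species. If the edge varies within individuals, it cannot carry your diagnosis alone.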